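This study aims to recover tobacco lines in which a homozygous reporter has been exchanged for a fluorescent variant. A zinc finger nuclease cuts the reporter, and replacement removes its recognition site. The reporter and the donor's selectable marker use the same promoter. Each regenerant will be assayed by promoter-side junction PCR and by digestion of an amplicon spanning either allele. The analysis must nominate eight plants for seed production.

We will nominate fully resistant plants with any junction band first, including oversized bands. Cleavage will be scored as cut signal divided by total signal, beside a completely digested parental control. Plants near 50% will fill spare places, and those near 75% or 100% will rank last.

Losing both sites probably marks the strong, early cutting that favors heritable replacement. An oversized junction can be true targeting with end joining on that side. Half cleavage with a correct junction is less persuasive, because the shared promoter lets recombined donor create that junction and integrate elsewhere. Changes in the sampled leaf may also miss the germline.

End joining alone can produce resistance, so we will self each nominee and genotype twelve offspring, or more for suspected chimeras. We will require offspring that retain the junction, lack the original allele and give only donor-derived spanning product. Blotting and long-range PCR will check both ends.

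Evidence for this ranking is thin, so we will report transmission separately for each digestion class.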